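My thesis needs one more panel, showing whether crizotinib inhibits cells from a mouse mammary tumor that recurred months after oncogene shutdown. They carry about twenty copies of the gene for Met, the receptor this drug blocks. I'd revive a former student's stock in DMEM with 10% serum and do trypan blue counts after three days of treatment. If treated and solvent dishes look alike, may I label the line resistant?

That label could mistake stalled cells for resistant ones. One Met-amplified line from such a mouse tumor divides only when given the receptor's ligand, hepatocyte growth factor (HGF), and crizotinib curbs that division. Since outcomes vary across laboratories, check your stock.

Wash and count the cells, then give replicate dishes solvent or 500 nM crizotinib, both with and without 250 ng/mL HGF. Plot three-day doublings, log2(final count/initial count), for all four groups. If the controls need HGF to grow, keep supplying it and draw your conclusion from the HGF pair.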